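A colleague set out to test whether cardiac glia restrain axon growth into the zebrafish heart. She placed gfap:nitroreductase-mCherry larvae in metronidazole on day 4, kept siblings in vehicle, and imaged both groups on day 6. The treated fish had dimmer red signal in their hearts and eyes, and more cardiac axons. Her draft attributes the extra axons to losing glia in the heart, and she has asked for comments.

The dimmer eyes indicate that central glia were hit too, so nervous system damage could explain the axons. She should repeat the experiment by injecting metronidazole or vehicle into the caudal vein, choosing the lowest dose that reduces cardiac mCherry. Neither dilution nor the drug's access to the brain rules this out: the heart meets the bolus first, and distant cells may receive an ineffective dose. Because sparing is only weakly established, she should check that the retinal confidence interval excludes meaningful loss and examine the brain before recounting axons.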